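Twenty minutes in ordinary buffered saline can kill Candida cells that cannot make the sugar trehalose, probably through osmotic shock. That saline is just the diluent used before counting colonies, so deaths caused at the bench get entered as the mutant's poor survival.

My other reading concerned drugs that stall ribosomes to preserve their contacts with other proteins. A mild treatment keeps a contact visible, while a harsher one can lose it, probably by provoking a shutdown of translation initiation. What connects these is that a supposedly neutral preliminary acts on cells that are still alive to be affected.

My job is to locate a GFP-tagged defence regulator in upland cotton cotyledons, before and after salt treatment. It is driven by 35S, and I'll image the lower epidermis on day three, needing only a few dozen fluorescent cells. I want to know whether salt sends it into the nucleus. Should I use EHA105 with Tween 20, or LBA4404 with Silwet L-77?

Inoculation is my preliminary, and choosing the most powerful version is like raising the drug dose. It could activate the regulator before any salt arrives. If the protein were already nuclear, I might call it a permanent resident and miss the movement. That is only a suspicion, since the known effect of these treatments is on transcription. And although a diluent can be replaced with a harmless one, I can only soften an infection.

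LBA4404 gives about four times the reporter activity of EHA105 and ten times that of GV3101, making it the first choice when signal is scarce. But it and Silwet each push wound-responsive genes higher, and I need few cells. I'll take EHA105 with 0.01% Tween 20, at OD600 0.8–1.0 with 165 µM acetosyringone. I'll check the wound marker GhWRKY40 against untreated seedlings, and image one unsalted LBA4404 batch alongside. More nuclear protein there would suggest that delivery itself moves it.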